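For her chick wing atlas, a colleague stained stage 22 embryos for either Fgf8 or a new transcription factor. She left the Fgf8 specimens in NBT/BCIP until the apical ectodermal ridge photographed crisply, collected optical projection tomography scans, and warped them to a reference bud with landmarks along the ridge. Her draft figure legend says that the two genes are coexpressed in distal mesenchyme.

That legend should wait. Stain dark enough for a handsome photograph can erase the ridge from the autofluorescence image used for landmarking. The expected consequence is Fgf8 signal sinking into distal mesenchyme, rather than lifting away from it, so this overlap is probably false. She should inspect her unwarped scans, then redo Fgf8 with peroxidase and fluorescent tyramide in glutaraldehyde-free embryos. That may lessen the spread, though the benefit is unquantified and ridge and mesenchyme will remain too close for mapping to separate. Any coexpression claim should rest on both probes in one wing bud.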